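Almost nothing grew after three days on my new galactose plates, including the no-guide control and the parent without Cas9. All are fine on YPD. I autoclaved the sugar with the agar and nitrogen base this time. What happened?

Autoclaving the galactose with the other ingredients is the likeliest cause. Heating sugar with nitrogen base and amino acids degrades some of it and produces inhibitory compounds, especially during a long cycle or hot hold. Plates that are browner than usual would support this. Since the parent also fails, Cas9 cutting isn't the explanation.

I'd remake them this way, per litre:

1. Autoclave 20 g of agar in 800 mL of water and cool to about 55°C.
2. Dissolve 20 g of galactose in water to 100 mL, warming gently, and filter sterilize. Use a grade with very little glucose, which represses induction.
3. Dissolve 6.7 g of nitrogen base containing ammonium sulfate, plus your supplements, to 100 mL and filter sterilize.
4. Warm both solutions, mix them into the agar and pour. Make a few matching glucose plates too.

Check the recipe before you pour, because a missing ingredient is the next most likely cause, and YPD would hide it. Nitrogen base used at 1.7 g/L needs 5 g/L ammonium sulfate added, and every auxotrophy must be covered. A parent without the plasmid won't grow on plates that select for it.

The third possibility, if this background has never grown on galactose for you, is poor galactose use. Some S288C derivatives have defective GAL2, and petites often struggle. Failure on YP glycerol would point to a respiratory defect.

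To separate these, streak the parent, the no-guide control and a known Gal-positive strain on the suspect plates and both new media, supplemented as needed. Failure only on the old plates confirms a bad batch. Failure on synthetic glucose too points to the base or supplements. If only the reference grows on fresh galactose, your background is responsible, so try 2% raffinose plus 2% galactose.

Repeat the experiment with fresh cultures pregrown in raffinose to shorten the lag, and don't use survival counts from this batch.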